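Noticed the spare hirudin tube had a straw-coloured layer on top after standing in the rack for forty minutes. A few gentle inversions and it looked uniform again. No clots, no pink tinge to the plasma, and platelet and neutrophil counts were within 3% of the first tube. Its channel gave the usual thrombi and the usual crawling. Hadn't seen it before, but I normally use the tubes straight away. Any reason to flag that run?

No, there's no reason to flag it. The straw-coloured layer was plasma, which appears as red cells settle in any anticoagulated blood left standing. Forty minutes is long enough to see it, and you normally use the tubes before it shows.

Gentle inversion was the right fix, and the matching counts, absence of clots or visible haemolysis, and usual behaviour in the channel all support keeping the run. Record the time from draw to perfusion as usual, and invert any waiting tube just before loading.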